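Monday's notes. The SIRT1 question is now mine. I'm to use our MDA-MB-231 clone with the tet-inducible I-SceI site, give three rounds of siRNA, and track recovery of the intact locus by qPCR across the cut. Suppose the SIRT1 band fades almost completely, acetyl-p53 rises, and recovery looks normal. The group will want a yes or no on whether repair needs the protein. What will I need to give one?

Those readings would only get me to "unresolved". In this system, a strong bulk knockdown can leave substantial SIRT1 ChIP signal at the break, with recruitment simply lower or later. Acetyl-p53 doesn't rescue the argument, since it is another global readout.

So I need chromatin from both siRNA arms, uninduced and at 0, 4, 16, 24 and 48 hours after tetracycline washout. I mustn't economize on late dishes, or I could mistake a delay for absence. I'll fix at room temperature with 0.5 mM disuccinimidyl glutarate for 30 minutes and then 1% formaldehyde for 10. Each sonicate will supply the blots plus SIRT1 and H4K16ac ChIP near the cut, expressed relative to input and lined up with recovery.

I can answer "not needed, within our sensitivity" only with clear recruitment in the non-target arm and none throughout in the knockdown. I expect some to persist. In that case I'll tell the group that the question remains open and propose a degron as the first thing to try, with both ChIPs repeated.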